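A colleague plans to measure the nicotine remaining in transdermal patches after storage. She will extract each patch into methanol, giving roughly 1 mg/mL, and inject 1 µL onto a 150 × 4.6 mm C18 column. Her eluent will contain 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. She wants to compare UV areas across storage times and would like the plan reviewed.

The plan needs one change. At this salt level, even that tiny methanolic injection distorts nicotine peaks differently from run to run. To keep her extraction, she should use 20 mM salt in the aqueous component. Injecting 0.5 µL or using mobile phase as the diluent also works.

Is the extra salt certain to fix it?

It works for nicotine at this load in methanol, but column brands are not known to behave identically. She should switch to 20 mM, overlay repeated 1 µL injections of her highest methanolic standard, and begin when shapes are good and areas agree.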